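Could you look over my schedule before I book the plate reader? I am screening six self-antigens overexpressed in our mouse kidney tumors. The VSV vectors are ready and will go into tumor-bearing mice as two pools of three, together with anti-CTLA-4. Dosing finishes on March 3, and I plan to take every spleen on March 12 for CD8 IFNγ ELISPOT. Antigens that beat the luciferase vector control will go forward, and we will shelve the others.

Move your deciding harvest to April 2, which is 30 days after dosing ends. Although antiviral cells should be waning by then, responses to self-antigens can grow over those weeks. An antigen delivered at one-third dose could look blank in March and be positive in April.

Keep a small March cohort, but shelve nothing because of it. Reserve luciferase controls for both dates, matching total dose and antibody. Give late negatives a solo run at full dose. This timing has only slender support, so sample later still if counts are marginal but increasing.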